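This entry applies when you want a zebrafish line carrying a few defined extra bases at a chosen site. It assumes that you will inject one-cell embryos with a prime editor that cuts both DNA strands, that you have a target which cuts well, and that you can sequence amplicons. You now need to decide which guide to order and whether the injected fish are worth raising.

Most people first try a springRNA, then add an abasic spacer on finding scaffold in the products. In embryos this reduces scaffold copying without the gain in exact insertions seen in cultured human cells.

1. Use a pegRNA with a short homology arm. This matters most, giving several times more exact insertions, probably because annealing replaces error-prone joining at the second junction.
2. Build the extension as homology template (about 13 nt), reverse-complemented insert, then primer-binding site (10–13 nt). The outer parts must pair with the PAM strand immediately downstream and upstream of the cut, respectively. Longer extensions may perform worse.
3. Protect the guide's ends against degradation, and incubate embryos at 32°C. Use mRNA for 3-bp inserts to limit indels, and try ribonucleoprotein for longer ones.
4. Sequence about ten embryos separately per design, because these rules come from few loci.
5. Rank designs by exact reads divided by all reads. The exact share of edited reads can rise merely because byproducts disappear.
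6. Sequence offspring, because embryo editing does not establish transmission.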